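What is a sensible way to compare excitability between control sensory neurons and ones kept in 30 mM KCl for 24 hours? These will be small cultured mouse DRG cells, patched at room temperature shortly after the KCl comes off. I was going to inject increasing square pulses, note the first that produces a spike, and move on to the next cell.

Moving on after the first spike is the detail that matters. That threshold usually changes little, if at all, after KCl, although these neurons do become harder to fire with ramps and spike less under strong steps. Use both waveforms in each cell (1 s, from −60 mV, 10 pA increments, 1 nA maximum). Expect about half your treated cells to fire only to steps. Report them, enter their ramp threshold as 1 nA, and also compare responders alone. Before leaving any cell, count its spikes at one, two, three and four times step threshold.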